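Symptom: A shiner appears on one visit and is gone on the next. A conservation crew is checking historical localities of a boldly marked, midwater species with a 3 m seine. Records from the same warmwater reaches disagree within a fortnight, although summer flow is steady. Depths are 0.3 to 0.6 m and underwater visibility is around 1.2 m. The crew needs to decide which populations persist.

Likely cause: The net may be missing fish that are present throughout. At a per-visit detection probability of 0.3, two independent visits leave about half of occupied reaches blank.

Remedy: Try snorkeling, even though the water looks marginal. Poor clarity penalizes seines as well as observers, and only observers benefit from extra depth, up to around 0.4 m. Open-water minnows are often detected two to three times as frequently this way.

Confirm that horizontal visibility is above 1 m. In good daylight, search all wadeable habitat along 100 to 200 m, heading upstream at about 2 m per minute. Repeat at least once that season, and record clarity, depth, velocity and temperature.

Verification: Support comes from only a few species, so the gain for your shiner needs checking. At some localities, snorkel and then seine, and compare detection in an occupancy model that includes method and the recorded conditions. Add visits if misses remain plausible.

Exceptions: Retain capture methods when visibility is under 1 m, the reach is too shallow, or similar shiners can be separated only in hand.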